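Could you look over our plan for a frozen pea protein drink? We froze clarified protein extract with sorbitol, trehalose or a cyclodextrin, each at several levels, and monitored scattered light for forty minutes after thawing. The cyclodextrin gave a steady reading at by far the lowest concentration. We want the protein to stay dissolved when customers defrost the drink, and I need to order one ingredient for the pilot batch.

Your readings all begin after thawing, when the protein may already be insoluble. Clumps that have stopped growing give a steady signal too, so recovery is still unknown.

Before ordering, freeze each ingredient at levels from well below 1 mM up to tens or hundreds of millimolar. Thaw, centrifuge, and calculate the sedimented fraction, 1 − A/A₀, from the protein absorbances of the supernatant (A) and never-frozen extract (A₀). Choose an ingredient and level that bring it to zero. Small doses help some proteins, but your apparent winner could fall behind sorbitol.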